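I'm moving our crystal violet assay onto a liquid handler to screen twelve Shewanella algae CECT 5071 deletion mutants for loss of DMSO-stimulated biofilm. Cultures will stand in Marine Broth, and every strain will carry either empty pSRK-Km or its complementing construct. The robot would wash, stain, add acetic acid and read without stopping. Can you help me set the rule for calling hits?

Call hits from plasmid-free strains. In this system, empty pSRK-Km raises baseline biofilm enough to hide the roughly twofold DMSO response in whole-well totals, so your screen risks discarding real hits. Load plasmid-free wild type and mutants beside the carriers, each with and without DMSO. Use strip plates, and program a pause before the acetic acid to photograph bottoms and walls separately. By eye, DMSO adds bottom biofilm while carriers build heavy rings. Then resume, and flag mutants whose plasmid-free response falls reproducibly below that of plasmid-free wild type.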